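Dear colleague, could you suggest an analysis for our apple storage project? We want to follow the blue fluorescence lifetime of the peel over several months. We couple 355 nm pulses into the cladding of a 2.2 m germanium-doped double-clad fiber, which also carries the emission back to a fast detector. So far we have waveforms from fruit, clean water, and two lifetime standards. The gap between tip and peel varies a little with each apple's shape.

Your first priority is to separate the peel's light from the fiber's by arrival time. Their spectra overlap, but the germanium-doped core should glow chiefly where the laser enters, about 22 ns ahead of the peel signal. Using the full record would make dimmer or more distant apples seem shorter-lived, by around 1 ns when the fiber contributes 5%.

1. Superimpose water and fruit traces. The shared early peak belongs to the fiber, and the additional later one belongs to the peel.
2. Retain the interval from the low point between them to five to seven lifetimes past the second peak, and subtract its constant offset.
3. Evaluate τ = ΣtI(t)/ΣI(t) − t₀ on that signal, I(t), fixing t₀ with one identically treated standard.
4. Verify the second standard, then measure one apple at several gaps. Its lifetime should stay the same.

I know of no validation on fruit, so also make sure the early peak is unsaturated and water is flat across your interval. Subtract the water trace if it still slopes.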